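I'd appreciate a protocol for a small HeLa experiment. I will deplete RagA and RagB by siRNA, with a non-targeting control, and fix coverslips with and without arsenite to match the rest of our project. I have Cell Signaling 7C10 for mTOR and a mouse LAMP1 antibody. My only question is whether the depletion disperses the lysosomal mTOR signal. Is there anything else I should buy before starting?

Your two antibodies will do for the imaging. A further mTOR antibody matters when someone wants to know where the protein goes under stress, because in arsenite-treated HeLa cells 7C10 picks out late endosomes and lysosomes while another antibody picks out stress granules. You are asking only about the lysosomal signal, which is what 7C10 follows. Its staining changes from lysosomal to diffuse when RagA and RagB are depleted.

1. Seed cells on coverslips and transfect them with the RagA and RagB siRNAs or the control. Keep parallel wells to confirm depletion.

2. Give all cultures the same medium and feeding schedule. Amino acid withdrawal itself releases mTOR from lysosomes, so uneven feeding would confuse the comparison.

3. Apply arsenite to the control and depleted coverslips in the stressed set at the same dose and for the same time.

4. Fix everything in 4% paraformaldehyde and permeabilize with 0.2% Triton X-100.

5. Block, then co-stain with 7C10 and anti-LAMP1, followed by anti-rabbit and anti-mouse secondaries with well-separated fluorophores.

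6. Choose fields in the LAMP1 channel, so that the mTOR pattern does not influence your selection. Acquire all images with the same settings and avoid saturation.

7. Make a lysosome mask from LAMP1. After subtracting background, divide the mean 7C10 intensity inside the mask by the mean in the remaining cytoplasm for each cell. Dispersal lowers this ratio.

8. Compare depleted cells with their controls within each treatment, across independent transfections. Check that LAMP1 puncta remain visible where the mTOR signal has become diffuse.

Word your conclusion in terms of the pool you measured, as the effect of Rag depletion on lysosomal mTOR detected by 7C10. Go ahead and set up the transfections with 7C10 as your only mTOR antibody.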